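Anchor one enzyme to lipid droplets before anchoring several

In yeast making a hydrophobic product, anchoring several pathway enzymes to lipid droplets can give less than half the yield of the best single fusion. The combination can still beat the unanchored parent severalfold, so comparing only those two hides the loss. Your best first bet is to anchor only the last enzyme.

Co-anchoring fluorescent reporters lowers the abundance of each, and enzymes probably behave similarly. Competition for droplet surface is the likely reason, although overloaded membrane insertion or trafficking could also explain it.

The yield penalty holds for the prodeoxyviolacein pathway in Saccharomyces cerevisiae with enlarged droplets and Erg1- and Tgl1-derived anchors. Results differ between labs, for unknown reasons, and neither outcome is established as usual. Co-anchoring can match or slightly beat a single fusion for yeast sterols and leaf squalene, so check your own pathway as in step 5.

1. Start with the enzyme whose substrate is most hydrophobic, usually the last. Anchoring the last enzyme can raise yield from about twofold to over tenfold, against up to about twofold for the first. This isn't a like-for-like test of hydrophobicity, because the enzyme, its position, its product or its anchor could also be responsible.

2. Build oriented anchors by removing one arm from the hydrophobic hairpin of either droplet protein named above. Keep the hinge containing proline and positively charged residues, because hingeless fusions fail to anchor. Fuse at a terminus the enzyme tolerates.

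3. Face an enzyme with a hydrophobic substrate inward, which can roughly double yield in cells over facing the cytosol, though the advantage nearly vanishes in lysates. Face enzymes with water-soluble substrates toward the cytosol, since inward anchors can abolish production. Screen other enzymes singly, including middle ones, because anchoring helps some and harms others.

4. Confirm localization by microscopy. Assess orientation by treating gently prepared lysates with proteinase K and blotting. Cytosol-facing cargo should be digested, while inward-facing cargo should be protected.

5. Before adopting any combination, grow it beside the parent and the best single fusion in triplicate, with matched promoters and gene copies. If it loses, blot the key enzyme in both anchored strains to see whether its level fell.

By default, use the best single fusion and leave the other enzymes cytosolic. Add anchors only when the combination beats that strain.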